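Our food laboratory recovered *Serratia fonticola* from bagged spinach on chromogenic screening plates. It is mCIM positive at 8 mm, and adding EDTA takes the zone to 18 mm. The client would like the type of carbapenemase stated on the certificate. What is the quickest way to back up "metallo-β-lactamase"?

**Best answer:** Most people would run a carbapenemase PCR panel and accept whatever it says. Do run it, together with carbapenem and ceftazidime-avibactam MICs. Resistance plus a metallo-β-lactamase (MBL) gene settles the matter, but a negative panel leaves you with competing explanations.

There may be no MBL. The mCIM packs in enough bacteria for a feeble chromosomal class A enzyme to destroy meropenem, and EDTA may enlarge the zone by harming the cells. That is inferred from sparse evidence on SED-1 in *Citrobacter sedlakii*, so it needs checking in your species.

Alternatively, the panel may have missed an MBL. IMP-27 producers, for instance, can be PCR negative with low carbapenem MICs and ceftazidime-avibactam susceptibility.

To distinguish these, redo the mCIM using an imipenem disk and an imipenem-relebactam disk, treating known serine and MBL producers identically. If relebactam brings back the zone as it does for the serine control, a serine enzyme is likely. Otherwise, sequence the isolate. Until that work is done, write "carbapenemase and enzyme class unconfirmed" and keep any precautions in place.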